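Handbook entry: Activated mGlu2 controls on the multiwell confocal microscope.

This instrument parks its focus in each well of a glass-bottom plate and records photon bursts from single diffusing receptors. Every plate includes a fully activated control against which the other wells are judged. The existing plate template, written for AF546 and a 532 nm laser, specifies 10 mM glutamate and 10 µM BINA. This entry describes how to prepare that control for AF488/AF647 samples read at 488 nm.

Change the template to 1 µM BINA for every AF488 plate.

1. Dispense 30 to 100 pM receptor with 10 mM glutamate and 1 µM BINA. The modulator raises background under blue light, so the old dose can mask single receptors. With glutamate saturating, the smaller dose still gives full reorientation.
2. Pipette the usual volume from a tenfold weaker stock, so that solvent content matches earlier plates.
3. Read receptor-free wells with and without BINA at working power. The effect has only been described qualitatively on one instrument, so you need its size here. Background must sit well under the burst threshold, about 6 kHz for a 0.16 ms interphoton limit.
4. Run both doses on an AF546 reorientation sensor, because matching active fractions confirm saturation. A closure sensor cannot do this, since glutamate already closes most domains.
5. For each condition and channel, subtract background rate × burst duration from the raw counts. Extra donor counts otherwise depress FRET. This corrects only detected bursts, which is why the dose comes down first.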